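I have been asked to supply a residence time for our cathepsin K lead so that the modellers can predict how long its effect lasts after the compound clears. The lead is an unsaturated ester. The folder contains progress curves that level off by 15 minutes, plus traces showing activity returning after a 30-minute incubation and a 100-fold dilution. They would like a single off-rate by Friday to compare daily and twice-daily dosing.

I could fit the recovery constant and send its reciprocal, but that assumes the complex still comes apart after hours of exposure. These data cannot tell me that. A weak Michael acceptor may silence the enzyme quickly and attach permanently much later. In that case, the duration of effect would depend on enzyme replacement, and my off-rate would mislead the dosing model.

First I will hold 100 nM enzyme with 500 nM lead for 1 and 12 hours, after checking that both survive. Each duration needs its own aged vehicle tube and reversible and irreversible references. I will dilute 100-fold into substrate at five times Km and calculate R as the final rate divided by the matching vehicle rate.

If R stays substantial and steady, I can fit an off-rate for that exposure window. If it heads towards zero, I will ask the modellers for a provisional inactivation step and seek a persistent adduct by native mass spectrometry. Twelve hours is not established for this enzyme, so I may need later points.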